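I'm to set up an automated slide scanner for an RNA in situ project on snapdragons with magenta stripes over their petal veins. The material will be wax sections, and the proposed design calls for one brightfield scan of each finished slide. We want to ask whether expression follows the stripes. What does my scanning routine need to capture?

I need the stripes as well as the signal, and a finished slide may show only the signal. I'd have expected a water-soluble pigment to be gone before embedding. Yet snapdragon colour can last into wax sections, only to be lost in dewaxing and the in situ procedure. The support for that is slim, but looking costs just one more pass.

I'll save images under slide and section numbers, so any visible stripes can guide my reading of the same slice later. My routine will therefore begin with a colour scan while the wax is still on.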